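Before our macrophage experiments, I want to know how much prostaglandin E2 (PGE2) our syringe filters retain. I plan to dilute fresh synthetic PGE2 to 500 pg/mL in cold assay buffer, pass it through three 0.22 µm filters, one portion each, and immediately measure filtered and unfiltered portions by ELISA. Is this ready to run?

You are turning an antibody signal into an amount of one compound, which overstates that amount when other things in the sample also respond. In activated macrophage supernatants, PGE2 kits can read high, probably because they detect related cyclooxygenase products. Experience varies between laboratories, so absolute values from such samples need checking by isotope-dilution mass spectrometry.

That error requires the related lipids to be present, however. Your tubes contain fresh synthetic PGE2 and buffer, with no cells or serum to supply them.

So yes, the ELISA is the right tool here. Prepare the standards in the same buffer, keep the samples within the curve's working range, and run everything in duplicate on one plate. Divide each filtered concentration by the unfiltered one, and subtract from one to get the fraction retained.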